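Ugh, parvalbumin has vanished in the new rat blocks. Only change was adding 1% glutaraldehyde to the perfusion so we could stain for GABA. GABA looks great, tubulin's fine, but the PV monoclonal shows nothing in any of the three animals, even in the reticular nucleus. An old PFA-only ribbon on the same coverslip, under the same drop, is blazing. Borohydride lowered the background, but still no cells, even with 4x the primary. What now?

Glutaraldehyde has almost certainly masked or modified the epitope your monoclonal recognizes. The blazing PFA ribbon shows that the antibody and detection are working, and a blank reticular nucleus rules out biology. More primary or borohydride is unlikely to help.

Your best bet is to screen other PV antibodies on these blocks, since a processing change can wipe out one clone's labeling and spare another's, even from the same immunization. Get two or three other monoclonals, including siblings of yours if available, and a polyclonal, ideally one with published use on glutaraldehyde-fixed tissue, since some of its epitopes will probably survive. Only testing will tell you which work. Choose a different host from your GABA antibody and try 1:100, 1:300 and 1:1,000 overnight on reticular nucleus, again with the old ribbon alongside. If you will compare old and new blocks, use one antibody that labels both.

While they ship, try retrieval on spare ribbons with Tris-EDTA, pH 9, at 90 to 95°C for 10 to 20 minutes. Dry them well onto subbed or carbon-coated coverslips first, because heat can lift sections. If the monoclonal comes back, the epitope was only masked and you can keep using it. Image GABA before retrieval in case that signal suffers.

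If neither works, perfuse one test rat with 4% PFA and 0.1 to 0.25% glutaraldehyde, which often retains enough GABA while sparing protein epitopes, and check both stains before committing more animals. If you only need to identify GABAergic cells and terminals, the simpler fallback is GAD67 or GAD65/67 with your PV monoclonal on the old PFA-only blocks.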